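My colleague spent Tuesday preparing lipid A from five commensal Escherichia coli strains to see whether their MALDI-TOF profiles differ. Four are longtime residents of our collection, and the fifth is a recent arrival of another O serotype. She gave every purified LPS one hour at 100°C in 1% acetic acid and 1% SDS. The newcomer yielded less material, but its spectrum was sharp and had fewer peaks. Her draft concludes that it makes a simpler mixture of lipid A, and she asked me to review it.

Intact LPS barely registers in these spectra, so sharp peaks say nothing about how much was cleaved. The newcomer may have released only an unrepresentative portion. A resistant strain can need around four times the usual acid, SDS and time, although how often this happens is unknown.

Before drawing her conclusion, she should hydrolyze a little of its LPS beside that of a dependable strain. She should then silver-stain an SDS-PAGE gel carrying equal treated and untreated loads and a one-tenth untreated load. A treated ladder weaker than that last lane means about 90% cleavage or more.

If the ladder survives, she should try 2% of both acid and SDS, then 4% if necessary, withdrawing hourly samples over four hours at 100°C. The main sample gets the mildest successful treatment, while strains that already cleave keep the original recipe.

Any escalation needs confirming with a separate LPS preparation heated in 1 M acetic acid at 100°C for 1.5 to 4 hours. I would accept her claim if both spectra stay simple and acid damage does not explain the missing peaks.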